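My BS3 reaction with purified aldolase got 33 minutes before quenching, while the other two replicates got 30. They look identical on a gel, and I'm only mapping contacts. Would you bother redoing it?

I wouldn't redo it. Three extra minutes is very unlikely to change which contacts you find, especially as the reaction is already slowing while BS3 is consumed and hydrolyzed. The matching gels support that. Note the actual time in your records and process all three together.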